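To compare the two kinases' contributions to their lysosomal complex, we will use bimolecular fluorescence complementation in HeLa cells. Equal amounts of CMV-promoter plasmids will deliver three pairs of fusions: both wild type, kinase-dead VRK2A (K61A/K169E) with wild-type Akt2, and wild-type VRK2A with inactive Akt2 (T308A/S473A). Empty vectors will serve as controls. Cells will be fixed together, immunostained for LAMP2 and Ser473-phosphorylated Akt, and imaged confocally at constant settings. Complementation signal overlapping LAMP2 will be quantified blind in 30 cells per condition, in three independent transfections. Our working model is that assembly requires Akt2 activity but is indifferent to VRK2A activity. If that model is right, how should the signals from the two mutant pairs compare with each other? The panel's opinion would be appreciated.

The model predicts strong lysosomal complementation from kinase-dead VRK2A with wild-type Akt2, and weak complementation from wild-type VRK2A with inactive Akt2.

Unequal expression could disturb this, because a scarce fusion gives little fluorescence whether or not it binds. To erase or reverse the predicted order, however, kinase-dead VRK2A would have to be severely depleted relative to its wild type. It differs by only two residues and is driven by the same strong promoter from the same amount of plasmid, so nothing here suggests so large a loss. The Akt2 substitutions remove regulatory phosphorylation sites and should leave the protein folded and well expressed, and any modest shortfall there would only widen the predicted gap. Variation in uptake among cells should largely average out over 90 cells per condition from three transfections.

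The straightforward prediction holds. The kinase-dead VRK2A pair should give clearly more LAMP2-overlapping signal, with puncta comparable to those of the wild-type pair, while the inactive Akt2 pair should be much dimmer and closer to background.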